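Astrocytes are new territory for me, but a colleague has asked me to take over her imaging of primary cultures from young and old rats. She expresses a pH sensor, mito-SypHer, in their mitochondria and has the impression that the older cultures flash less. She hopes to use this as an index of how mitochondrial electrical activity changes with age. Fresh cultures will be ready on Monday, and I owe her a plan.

I should image TMRM and SypHer at once in each astrocyte, and take my events from the TMRM trace. What she sees is the alkalinization that accompanies a brief loss of potential. Deleting a single protein can almost abolish that response without making the losses any rarer, and I can't assume that age spares it.

After titrating the dye for these cells, I'll record at 37°C, taking one or more frames a second. I'll log every sharp, reversible TMRM fall that clears baseline noise, then inspect the same region for a SypHer rise beginning within about a frame.

She'll get depolarizations per minute for each cell, plus the number that flashed divided by the total. The first is her electrical index. If only the second declines, the age difference lies in the detectable pH response.

The evidence varies from lab to lab and may not transfer to astrocytes. Monday's first job is therefore to see whether healthy young cultures flash during at least nine or so of every ten depolarizations.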